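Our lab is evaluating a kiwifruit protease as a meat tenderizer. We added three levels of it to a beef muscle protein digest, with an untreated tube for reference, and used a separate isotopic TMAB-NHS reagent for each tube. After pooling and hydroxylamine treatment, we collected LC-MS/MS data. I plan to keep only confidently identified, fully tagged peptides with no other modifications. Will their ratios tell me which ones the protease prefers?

They will for some peptides, but you need to select by sequence as well. Each TMAB reagent can bring its own level of impurities that iodinate Tyr or His and cyanylate Cys. The unmodified peptide you plan to keep is whatever those reactions left behind, so its ratio can shift with no help from the protease. Hydroxylamine will not undo iodination.

Rerun the search allowing iodinated Tyr and His (+125.897 or +251.793 Da) and cyanylated Cys (+24.995 Da). Whatever turns up, leave all peptides bearing those residues out of the quantification, since side products are easily missed. You may sacrifice about half your identifications.

Among the others, take 1 − treated/reference as the fraction cleaved, and trust it when it grows with protease level and survives a label swap. You cannot conclude that the enzyme dislikes the omitted residues, because you have not tested them.

Whether your particular reagents are affected needs checking. Divide untreated beef digest evenly among the tags, and lift the exclusion only if you get level channels and essentially no side products.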